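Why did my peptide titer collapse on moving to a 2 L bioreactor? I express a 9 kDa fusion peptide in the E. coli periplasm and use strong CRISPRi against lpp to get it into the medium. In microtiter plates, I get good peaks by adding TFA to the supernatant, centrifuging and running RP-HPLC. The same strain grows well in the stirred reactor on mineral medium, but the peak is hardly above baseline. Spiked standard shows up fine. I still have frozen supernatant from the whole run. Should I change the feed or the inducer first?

Change neither until you have run that supernatant on a Tricine gel. Your titer may be fine.

With strong Lpp knockdown in a stirred tank, acid treatment followed by HPLC can overlook nearly all the extracellular peptide. The likely reason is that it sits within outer membrane vesicles that acid fails to open. Your spike only shows that free peptide survives the preparation. Plates can behave differently too, perhaps because the extra magnesium and calcium in reactor medium stabilize vesicles. Both explanations are inferred from work on a single peptide and host, so test your own samples.

1. Start with supernatant that has only had the cells spun out. Don't filter it, ultracentrifuge it or add TFA.
2. Heat it in SDS sample buffer to dissolve the membranes.
3. Run a few dilutions on a 10–20% Tricine gel. Put a series of known amounts of pure peptide on each gel, and include preinduction supernatant so you can spot comigrating host protein.
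4. Stain with Coomassie and integrate the full-length band alone, using lanes inside the linear part of the standard curve.
5. Calculate supernatant titer as g/L = µg in band ÷ µL of original supernatant loaded. For broth titer, multiply by the fraction of broth volume that is liquid.
6. Assay matching early, middle and late reactor samples by HPLC. Switch back only if the methods agree throughout within replicate error, and recheck after altering medium, scale or knockdown strength.

A strong band with almost no peak points to failed recovery, so report the gel figure even though densitometry is less precise. Use an immunoblot or mass spectrometry if the band's identity is uncertain. If you try urea as an extractant, validate it against the gel too, because it may leave vesicles closed. If the band is also missing, then start investigating production.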